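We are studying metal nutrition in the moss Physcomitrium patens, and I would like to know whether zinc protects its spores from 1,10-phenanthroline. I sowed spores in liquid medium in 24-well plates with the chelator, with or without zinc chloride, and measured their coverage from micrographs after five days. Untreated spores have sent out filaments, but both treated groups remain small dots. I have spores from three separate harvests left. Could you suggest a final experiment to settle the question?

Coverage data like yours arise because germinating spores spread across more pixels. A living spore that is held in arrest stays about as small as a dead one, so zinc could be preserving your spores without changing the pictures. The essential addition is a period of growth after the chelator is gone.

1. From each of your three harvests, prepare duplicate wells with solvent, zinc, chelator, and zinc plus chelator. Add the zinc at sowing.
2. Try 4, 20 and 100 µM phenanthroline with 100 µM ZnCl₂, reducing the zinc if it harms spores by itself. Run 20 mM MgCl₂ and CaCl₂ alongside to examine specificity. These starting values come from limited chytrid evidence, so pilot them in moss.
3. Photograph on day 5, and keep even the wells that look lifeless.
4. Change every well to 1 mL of ordinary medium with no chelator or extra metal. Gently spin down and return floating spores, then photograph to confirm retention.
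5. Repeat the imaging on day 9 with unchanged settings, or later if development is slow. Verify that new area consists of filaments rather than precipitate.
6. For each day, calculate protection as the combined-treatment area fraction minus the chelator-only fraction. Test it with a beta mixed model including metal, chelator, time and their interactions, with random effects for wells nested within harvests. Adjust for multiple comparisons.

A benefit on day 5 means that zinc supports growth during exposure, whereas one confined to the later reading means that it preserves recovery. If both groups rebound equally, raise the chelator dose. If neither does, lower it or shorten the exposure. Even clear protection would not identify a zinc-dependent target, because zinc may simply bind the phenanthroline.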